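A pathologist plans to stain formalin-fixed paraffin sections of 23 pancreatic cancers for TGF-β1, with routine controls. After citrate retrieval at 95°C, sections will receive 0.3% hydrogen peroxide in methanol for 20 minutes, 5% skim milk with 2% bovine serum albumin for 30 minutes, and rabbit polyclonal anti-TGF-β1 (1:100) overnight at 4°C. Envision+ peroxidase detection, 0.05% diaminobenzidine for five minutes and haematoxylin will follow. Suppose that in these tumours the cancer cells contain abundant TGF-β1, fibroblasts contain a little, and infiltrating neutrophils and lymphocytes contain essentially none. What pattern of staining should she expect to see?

Neutrophils are rich in myeloperoxidase, which can oxidise diaminobenzidine and turn a cell brown without any antibody. To do so here, however, the enzyme would have to survive formalin fixation, paraffin processing, retrieval at 95°C and 20 minutes in methanolic peroxide. That sequence ordinarily leaves negligible activity, and persistent peroxidase is mainly a difficulty in frozen sections and smears. Nonspecific antibody binding should also be slight, since fixation largely disables Fc receptors and the milk and albumin reduce general sticking. Envision+ is biotin-free, so endogenous biotin contributes nothing. Her routine negative control should therefore be clean, including in the granulocytes.

She should expect staining to follow the actual distribution of TGF-β1. Cancer cells will show strong brown, mainly cytoplasmic staining, and fibroblasts will stain weakly. Neutrophils and lymphocytes will be essentially negative, showing only their blue haematoxylin-stained nuclei. At low power, the malignant glands should stand out clearly against a much paler stroma.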